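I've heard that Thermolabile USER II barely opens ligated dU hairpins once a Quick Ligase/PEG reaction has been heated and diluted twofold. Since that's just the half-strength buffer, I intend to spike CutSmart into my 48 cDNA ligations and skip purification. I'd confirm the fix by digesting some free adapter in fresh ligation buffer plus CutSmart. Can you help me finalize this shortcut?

A passing adapter test could falsely approve libraries that are about nine-tenths closed. Free adapter already cuts well in fresh buffer, and your explanation is unproven: something in the heated ligation might inhibit the enzyme instead.

Ligate a defined oligo, heat and dilute it, then compare direct digestion, your 1× CutSmart spike, and column cleanup followed by digestion in CutSmart. On a denaturing gel, measure loss of the ligated band against matched no-enzyme controls. If the spike restores cutting, use it. Otherwise, purify and digest in CutSmart, which together give about 85% cleavage.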